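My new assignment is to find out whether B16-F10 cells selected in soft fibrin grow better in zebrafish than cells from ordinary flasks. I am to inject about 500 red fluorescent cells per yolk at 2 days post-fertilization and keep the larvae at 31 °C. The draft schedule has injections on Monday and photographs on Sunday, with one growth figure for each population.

Sunday is day 6, which is too late to see the growth. By Thursday I should expect ordinary cells to gain roughly two-thirds and selected cells to more than double. Both populations then drop abruptly by Friday and keep declining. A Sunday figure would blend expansion with loss.

So I need the microscope every day, Monday included. I'll take projected area × mean fluorescence, calibrate it to cell number and normalize to day 0. If the curves peak, I'll report peak/initial for growth and final/peak for persistence. If they don't, final/initial will do.

Not every lab sees the same course, so I'll begin with a small daily series in yolk and perivitelline space, both at 31 °C. If only the second site supports growth, I'll switch to it.

I also want yolk grafts that last until Sunday. Dexamethasone prevents the drop, probably by damping host immunity, though that mechanism is unproven. I'll split each population between a tolerated dose and vehicle, and book seven imaging sessions.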